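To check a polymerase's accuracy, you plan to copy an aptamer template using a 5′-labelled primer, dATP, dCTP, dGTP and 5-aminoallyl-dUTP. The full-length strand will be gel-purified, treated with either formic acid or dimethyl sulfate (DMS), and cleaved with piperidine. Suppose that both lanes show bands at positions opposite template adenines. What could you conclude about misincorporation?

**Model answer.** The test identifies a component by how it reacts, yet the sample contains one for which the test was never designed. Under forcing conditions, unfamiliar structures can undergo side reactions, and the products are then blamed on the starting material. For example, acid deprotection can strip bromine from a very electron-rich aromatic ring, probably by reversing its addition, so that the bromination seems to have been incomplete.

Here, a band in both lanes would conventionally mean guanine. Cleavage at correctly incorporated aminoallyl-dU would therefore look like a copying error, and an accurate enzyme could be discarded.

Such cleavage does occur in both reactions, although its mechanism is unknown, so these bands are expected even from a perfect copy. Read the formic acid lane as A, G and aminoallyl-dU, and the DMS lane as G and aminoallyl-dU. Intensity cannot rescue the test, because the residue's band strength relative to guanine is not established. To measure guanine misincorporation at those positions, use an independent method, such as mass spectrometry of the uncleaved strand.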